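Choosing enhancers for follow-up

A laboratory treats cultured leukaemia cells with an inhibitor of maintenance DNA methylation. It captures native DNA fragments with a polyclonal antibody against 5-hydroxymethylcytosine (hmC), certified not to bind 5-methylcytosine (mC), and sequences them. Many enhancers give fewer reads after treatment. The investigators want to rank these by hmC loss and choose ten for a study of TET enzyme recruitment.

The ranking is useful only if fewer reads mean less hmC. In duplex DNA, antibody binding can also depend on the opposite cytosine of the CpG: hmC/mC and hmC/hmC may bind well while hmC/C barely binds, even with abundant antibody. Inhibiting maintenance methylation can leave more hmC facing plain C, so an enhancer could lose signal while keeping its hmC. The certificate does not address this, since mC can promote binding without being a target.

Before choosing enhancers, denature DNA from both conditions, repeat the immunoprecipitation with an IgG control, and rank on those data. Strand separation removes the partner effect, along with any information about pairing.

To judge the original data, run native gel shifts on matched single-CpG duplexes carrying hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C, annealed with excess unlabelled strand. Titrate the antibody and calculate fraction bound as shifted/(shifted + free). Stronger binding to hmC/mC than hmC/C, with negligible mC/mC binding, indicates partner dependence. Evidence for this behaviour is limited to one polyclonal and short synthetic DNA, so test the actual lot in a relevant sequence context.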